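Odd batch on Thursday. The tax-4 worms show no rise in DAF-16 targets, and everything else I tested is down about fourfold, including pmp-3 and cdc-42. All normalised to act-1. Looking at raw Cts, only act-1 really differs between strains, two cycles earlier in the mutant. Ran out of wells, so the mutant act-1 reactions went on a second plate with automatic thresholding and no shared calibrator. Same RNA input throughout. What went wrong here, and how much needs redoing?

The second plate is almost certainly the problem. Automatic thresholding sets a threshold for each run, so the mutant act-1 Cts aren't comparable with the control ones. A reference that reads two cycles early makes everything look fourfold lower, exactly as you see for pmp-3 and cdc-42.

You may not need to redo anything. Drop act-1 and normalise to the mean Ct of pmp-3 and cdc-42, which ran on the first plate with your targets. The general fourfold drop should disappear.

Look carefully at the DAF-16 targets afterwards, because the correction raises every mutant value fourfold. Any that looked unchanged against act-1 would become fourfold up, but their raw Cts should then be about two cycles earlier in the mutant. If those really match between strains, as you describe, there is no induction in this batch and renormalising won't produce one.

To confirm the cause, open both run files and apply the same baseline settings and manual threshold to act-1, within the exponential phase. If the gap closes, it was thresholding. If it remains and you want to keep act-1, rerun it for both strains on one plate from the existing cDNA, in triplicate with pmp-3 alongside. A gap that survives that points to a real difference in act-1, making it unsuitable as a reference here. None of this needs new RNA.

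Should the targets stay flat across biological replicates, check staging and include daf-2(e1370) as a positive control, with sod-3 as its readout. Flat targets wouldn't rule out DAF-16, since the sensory mutant daf-10 needs it for most of its longevity without inducing sod-3 or mtl-1 in young adults. Mainly, DAF-16-repressed genes fall instead. This may not hold for tax-4, so check dod-24, dod-17 and C32H11.4 in your cDNA, scoring them separately from induced targets. They also respond to DAF-12 and pathogens, so attribute a fall to DAF-16 only if it shrinks in a daf-16 null background.

When you next run short of wells, split plates by gene, keeping all samples for each gene together.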